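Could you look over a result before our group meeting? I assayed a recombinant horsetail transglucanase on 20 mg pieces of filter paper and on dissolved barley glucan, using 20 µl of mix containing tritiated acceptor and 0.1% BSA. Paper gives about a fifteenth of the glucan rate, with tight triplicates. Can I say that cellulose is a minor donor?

Not yet. At 0.1% BSA, activity on paper can be strongly suppressed, probably because enzyme sticks to fibres. About 3% may lift it while barely changing the glucan rate.

Run both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% BSA, keeping your loading. At each dose, also leave enzyme on humid paper overnight without acceptor, elute for six hours, and assay on glucan. Divide by a matched paper-free control; recovery increasing with BSA supports sticking. Compare donors at the lowest dose that nearly maximises paper activity, and report that dose.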